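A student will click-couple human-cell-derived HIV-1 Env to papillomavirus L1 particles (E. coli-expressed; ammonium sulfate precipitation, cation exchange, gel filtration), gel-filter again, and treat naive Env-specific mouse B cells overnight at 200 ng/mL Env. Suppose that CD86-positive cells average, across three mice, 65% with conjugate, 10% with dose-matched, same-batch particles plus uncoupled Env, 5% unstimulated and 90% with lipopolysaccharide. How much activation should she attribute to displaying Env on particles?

CD86 tells me that a B cell has been activated, but it rises after either antigen-receptor or Toll-like receptor signalling. Since the particles come from E. coli, I wonder about endotoxin and bacterial nucleic acid. These purification steps need not remove them, and the 90% response to lipopolysaccharide shows that the cells could respond.

If display did nothing and contaminants drove the 65%, though, I would expect a similar response to the same dose of the same particles mixed with free Env. That mixture gives 10%, against 5% unstimulated. Contaminants, L1 and soluble Env together therefore account for only about five percentage points. To explain the gap, the conjugate would have to gain a great deal of stimulant during coupling, which seems unlikely when the extra gel filtration should remove small reagents and, if anything, reduce contamination.

I can also imagine Env-specific receptors pulling conjugated particles into the cell, delivering bacterial material to Toll-like receptors more efficiently. That might amplify the response, but it still requires Env to be attached to the particle. It would matter only for a claim that receptor cross-linking alone is responsible.

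I would attribute about 55 percentage points of CD86-positive cells to displaying Env on these particles, from 65% minus 10%. That is roughly 90% of the 60-point rise above background, at this dose and time. The matched mixture is the right comparator, and her reading stands.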